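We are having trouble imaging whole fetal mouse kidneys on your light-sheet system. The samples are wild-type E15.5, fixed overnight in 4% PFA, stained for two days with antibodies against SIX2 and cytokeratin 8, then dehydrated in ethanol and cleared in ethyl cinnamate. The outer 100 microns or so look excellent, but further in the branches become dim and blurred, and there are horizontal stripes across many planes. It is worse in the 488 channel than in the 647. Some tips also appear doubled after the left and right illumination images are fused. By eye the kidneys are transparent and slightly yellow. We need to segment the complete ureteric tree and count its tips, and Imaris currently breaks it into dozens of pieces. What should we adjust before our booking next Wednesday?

The likeliest problem is a refractive index mismatch from incomplete dehydration or clearing, compounded by misaligned left and right sheets. Blur that worsens with depth and at 488 fits this, even in kidneys that look transparent. The slight yellow colour is normal.

Return your existing samples to fresh, anhydrous ethanol for two or three changes of a few hours each, then clear in fresh ethyl cinnamate overnight with one change. Dehydrate any agarose block for longer. Image in the same batch of medium and keep it at room temperature, since it freezes at around 7°C.

Two days of staining may also have left the centre underlabelled. To check, cut one kidney in half and image the cut face. A centre that stays dim indicates poor antibody penetration, while a bright one points to optics. Judge this by cytokeratin 8, because SIX2 is naturally concentrated at the periphery. If you have spare kidneys, start them today with cytokeratin 8 in 647 and SIX2 in 561, as the tree needs your best channel. Use 0.5% Triton X-100 and, time permitting, three days in primary and two in secondary at 37°C with rocking.

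On Wednesday, set the objective correction and software for an index of about 1.56 and let the chamber settle. Align each sheet at depth inside the kidney, for each wavelength, until the same tip coincides from both sides. The stripes are shadows, so remove bubbles and debris and enable pivot scanning or multi-angle illumination if fitted. Use roughly 1 to 2 µm pixels and 2 µm steps. Save the two sides separately so that you can register them before fusion, or use just the better one.

In Imaris, apply background subtraction, create a cytokeratin surface, and trace filaments within that mask, checking one region by hand. If the tree still fragments, you can count tips by their SIX2 caps and join the central branches manually.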